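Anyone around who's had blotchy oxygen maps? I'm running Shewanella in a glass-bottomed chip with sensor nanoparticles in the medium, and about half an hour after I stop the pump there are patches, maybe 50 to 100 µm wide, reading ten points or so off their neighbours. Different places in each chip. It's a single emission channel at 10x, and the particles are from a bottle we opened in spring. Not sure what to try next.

My bet is that the particles are clumping or sticking to cell aggregates, which a single channel misreads as oxygen. Real differences that small in width diffuse away in seconds unless a dense clump sustains them.

Run a cell-free chip with the same pause. If patches appear, sonicate the stock or try a fresh bottle. Then compare a blotchy chip with brightfield and let it go fully anoxic. Patches that persist are artefacts, while ones that sit on clumps and vanish were probably real.

If the pattern stays put, dividing by that anoxic image corrects it. Otherwise, use particles with a reference dye, or a sensor film on the glass. Check that your emission filter blocks green too, since Shewanella secretes fluorescent flavins.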